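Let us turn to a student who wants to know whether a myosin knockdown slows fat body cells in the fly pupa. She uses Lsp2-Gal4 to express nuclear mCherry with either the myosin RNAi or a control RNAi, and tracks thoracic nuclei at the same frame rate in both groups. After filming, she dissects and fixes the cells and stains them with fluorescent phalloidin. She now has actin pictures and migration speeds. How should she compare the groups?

She can compare them in the ordinary way. Actin labels become a concern when cells carry them while moving. Expressed in this tissue, Utrophin-GFP changes speed, and so does GMA-GFP despite its normal appearance, which is why we favour LifeAct-GFP for live work. But notice when her label went on. The cells were already fixed, and phalloidin cannot affect a journey that has been recorded. So she divides each path length by its duration, averages within pupae, and compares knockdown with control, using pupae as her replicates.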